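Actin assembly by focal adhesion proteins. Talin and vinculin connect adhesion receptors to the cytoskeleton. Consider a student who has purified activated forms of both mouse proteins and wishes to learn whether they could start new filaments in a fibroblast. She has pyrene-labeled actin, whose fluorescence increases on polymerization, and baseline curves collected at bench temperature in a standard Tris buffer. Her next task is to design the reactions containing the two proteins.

Choose temperature, pH and salt as a single set: 37 °C, pH 7.0 measured at that temperature, and 100 mM KCl. These variables pull in different directions. Salt screens the attractions involved in binding, whereas warmth and lower pH promote actin assembly, perhaps providing more nuclei for the complex to stabilize. An assay that borrows only the cell's salt imposes the hindrance without the help, and a capable complex may appear inert.

Pair this experiment with an activity control in 25 mM KCl at pH 7.8 and 20 °C. Functional complex nucleates well there, so failure in both settings directs attention to protein quality or residual autoinhibition. Filament seeds cannot serve this purpose, because they test only the actin.

In each setting, assay the proteins singly and together with roughly 1.5–2.5 µM actin. Fold stimulation equals the maximum slope of the sample divided by that of the corresponding actin-only reaction.

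This behavior is known from active mutants of one protein pair, and the separate roles of heat and pH are unresolved. Conclusions about fibroblasts also require filament counting and a repeat with profilin.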